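A hasty reader of the L95D mutant would conclude that Rev, a horse virus protein, must bind copies of itself to export any RNA from the nucleus. But the mutation also misplaces Rev, stopping even exports that need little self-association. Whenever one change causes two losses, the intended loss can be blamed for both.

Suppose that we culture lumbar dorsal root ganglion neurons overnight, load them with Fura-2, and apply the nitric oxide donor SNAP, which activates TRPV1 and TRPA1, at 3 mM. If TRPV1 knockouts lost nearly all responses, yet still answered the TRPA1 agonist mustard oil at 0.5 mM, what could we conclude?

Here too, everything rests on one alteration, which may disable whatever depends on its target. TRPV1 corresponds to self-association, and TRPA1 sensitivity to Rev's location. Crediting TRPV1 with the whole response could exaggerate its role, since a strong dose of mustard oil cannot establish normal sensitivity.

Deleting TRPV1 can almost abolish slow, TRPA1-mediated SNAP responses that acute blockade largely spares, perhaps because TRPV1 activity maintains its partner. Evidence is thin and laboratories using other agonists disagree, so check amplitudes and responder counts yourself. Give wildtype cells the TRPV1 antagonist BCTC at 1 µM, starting three minutes before SNAP. If slow responses survive, but yield to the TRPA1 antagonist AP-18 at 100 µM, suspect impaired TRPA1 in the knockout.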